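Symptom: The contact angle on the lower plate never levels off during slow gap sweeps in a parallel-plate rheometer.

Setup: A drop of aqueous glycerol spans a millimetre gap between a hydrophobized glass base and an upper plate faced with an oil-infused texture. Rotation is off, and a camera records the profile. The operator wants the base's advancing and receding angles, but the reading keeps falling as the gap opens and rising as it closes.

A pinned contact line responds to a changing gap by changing its angle. Oil travelling along the drop from the infused plate can cause this pinning, because it may only partly wet the glass and form a ridge there. The angle range can roughly double and lose its plateaus, while the infused end takes up almost all the movement.

Remedy: Measure both contact radii. If the lower one barely changes, report its whole angle–gap loop, since the extremes need not be advancing and receding angles. Support for this explanation is indirect, so dye the oil and check that it reaches the base.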